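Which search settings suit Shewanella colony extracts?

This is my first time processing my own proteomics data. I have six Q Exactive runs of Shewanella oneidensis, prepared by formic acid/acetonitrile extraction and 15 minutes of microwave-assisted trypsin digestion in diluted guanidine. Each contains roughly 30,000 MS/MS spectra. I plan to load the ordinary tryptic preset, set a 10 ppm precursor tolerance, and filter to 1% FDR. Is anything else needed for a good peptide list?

**Best answer:** Change the missed-cleavage allowance to five. With your preparation, trypsin often leaves so many sites intact that heavily miscleaved peptides outnumber the rest. The preset probably stops at two, leaving their spectra without a correct candidate. Moving to five typically gives around two and a half times as many peptides, even with the larger search space. Also lift the maximum mass to about 6,000 Da and loosen the length and charge caps, or those will exclude the same peptides.

That multiplier comes from limited experience, so check it in two ways.

First, export all MS/MS precursors and make a histogram of M = z × (m/z − 1.0073). Lots of material over 3,000 Da supports the change. Include unmatched spectra, since the matches only reflect what your settings allowed.

Second, repeat a typical file's search at 2, 3, 4 and 5, varying nothing else and always filtering to 1% FDR. Try 6 or more if it is still improving. Use the point where the curve flattens for every run, provided the additional matches really have extra internal cleavage sites and comfortably outscore decoys.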